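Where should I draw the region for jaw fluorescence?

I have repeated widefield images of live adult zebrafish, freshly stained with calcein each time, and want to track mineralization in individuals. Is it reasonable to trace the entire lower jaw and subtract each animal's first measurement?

Use a smaller region that avoids the breeding tubercles. These skin cones have dead, keratinized caps that calcein also labels. They lose that signal within a day on shedding and regain it with staining one to two weeks later, imitating changes in bone. Your first measurement captures only one moment in that cycle, so subtracting it fails.

Overlay each animal's images and block out everywhere tubercles ever appear, bright or not, plus their halos. Reflected light helps reveal them. Sample bone and background elsewhere, and check your region against tissue sections.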